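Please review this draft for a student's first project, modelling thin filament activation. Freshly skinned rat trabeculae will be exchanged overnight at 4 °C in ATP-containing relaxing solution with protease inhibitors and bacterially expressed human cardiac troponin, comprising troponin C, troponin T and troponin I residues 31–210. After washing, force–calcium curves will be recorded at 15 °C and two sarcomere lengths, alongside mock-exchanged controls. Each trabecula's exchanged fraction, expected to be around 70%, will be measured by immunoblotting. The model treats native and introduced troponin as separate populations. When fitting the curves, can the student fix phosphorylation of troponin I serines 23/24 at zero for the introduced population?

We start with the protein as it leaves the bacteria, where it should carry no phosphate at the PKA sites. We then put it into a freshly skinned trabecula overnight with ATP. Kinases can remain bound to skinned myofilaments, and cold only slows them, so bacterial origin alone would not justify assuming zero at the time of recording. But our troponin I comprises residues 31–210. Serines 23 and 24 are absent, and no kinase activity during exchange, washing or recording can phosphorylate them.

Next we ask whether the introduced complexes could acquire those serines by swapping subunits with native troponin. The ternary complex is tightly associated under these nondenaturing conditions and exchanges essentially as a unit. Any full-length troponin I remaining would in any case be counted as native on the blot, where the truncated form runs separately and an antibody to a shared epitope detects both. Proteolysis of native protein could blur that distinction, but the cold and protease inhibitors make substantial clipping unlikely.

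That leaves roughly 30% native troponin, which does have the serines and may gain or lose phosphate overnight. Our model already treats it separately, and we measure its fraction in each trabecula, so its phosphorylation does not enter the introduced population's value.

Finally, we consider what zero means in the fit. Removing the cardiac N-terminal extension can itself lower calcium sensitivity, somewhat as phosphorylation does. The introduced population is thus truncated human troponin with its own properties, and its fitted parameters should not be read as those of unphosphorylated full-length rat troponin. Separate populations accommodate that difference at both sarcomere lengths.

We run no risk of overlooking serine 23/24 phosphorylation on a protein that lacks both residues. The student can fix it at zero for the introduced population and proceed as drafted.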